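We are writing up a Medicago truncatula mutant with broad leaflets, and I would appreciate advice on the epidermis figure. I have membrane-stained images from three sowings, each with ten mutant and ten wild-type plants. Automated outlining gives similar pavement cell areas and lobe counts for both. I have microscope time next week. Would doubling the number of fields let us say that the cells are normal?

Spend that time on the images you already have. Automated outlining may skip or fragment large, elaborate cells, so a mutant rich in them can look normal even though a simpler-celled mutant would stand out. Extra fields would pass through the same filter. This rests on limited Arabidopsis evidence, and the following plan checks it in Medicago.

1. Display the outlines on the originals and count skipped and fragmented cells by genotype.
2. Have a colleague code the files. In ImageJ, outline every intact, sharply focused cell touching a diagonal, collecting about 60 to 100 per genotype per sowing across all ten plants. This independent sample matters most.
3. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).
4. Compare the methods' large-area and low-circularity tails. Since diagonals oversample big cells, also contrast found and skipped cells among your outlines.
5. Calculate mutant-minus-wild-type differences with plants as replicates. Publish the manual values if the methods conflict or detection varies with shape.

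Call the cells normal only if the manual confidence intervals exclude meaningful differences, and label the lobe counts as covering detected cells only.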